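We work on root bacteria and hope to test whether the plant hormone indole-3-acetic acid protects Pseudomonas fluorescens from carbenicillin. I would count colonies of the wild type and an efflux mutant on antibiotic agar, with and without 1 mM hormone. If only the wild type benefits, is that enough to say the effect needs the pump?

No, it is not. With indole and ampicillin, Pseudomonas aeruginosa efflux mutants are unprotected on agar at one dose yet protected at another. Should your system share that behaviour, you would wrongly call the pump necessary.

Choose carbenicillin doses that inhibit both strains similarly. Plate both at 0, 0.25, 1 and 2 mM hormone, with and without antibiotic. At each level, divide the antibiotic count by the antibiotic-free count. Any reproducible rise over the hormone-free fraction in the mutant rules out a strict requirement. Until you have that series, report only that protection was not detected at 1 mM.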